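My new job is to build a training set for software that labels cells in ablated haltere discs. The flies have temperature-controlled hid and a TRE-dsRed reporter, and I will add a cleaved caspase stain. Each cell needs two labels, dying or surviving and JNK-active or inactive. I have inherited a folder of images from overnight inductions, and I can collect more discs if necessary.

I cannot safely label the dark, dying cells in that folder as inactive. Advanced apoptosis depletes transcriptional reporters, so I might teach the software that only survivors activate JNK. In wing discs, a 16 h pulse plus recovery gives that false impression with puc-lacZ, whereas about 6 h each of pulse and recovery reveals both populations. Straight after the short pulse, there is little induction to see.

I will rear fresh larvae at 18 °C, warm them to 30 °C for 6 h, and fix after 0, 6, 12 and 24 h back at 18 °C. I need the series because the wing timings are qualitative and may not transfer. Identically shifted larvae without hid will set my baseline.

If caspase appears without reporter, I will extend recovery. If death is extensive and only survivors glow, I will shorten the pulse. I will also score a GFP driver marker separately, since survivors may have expressed Hid themselves. Annotation starts once dying cells show reporter, even if there are fewer of them.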